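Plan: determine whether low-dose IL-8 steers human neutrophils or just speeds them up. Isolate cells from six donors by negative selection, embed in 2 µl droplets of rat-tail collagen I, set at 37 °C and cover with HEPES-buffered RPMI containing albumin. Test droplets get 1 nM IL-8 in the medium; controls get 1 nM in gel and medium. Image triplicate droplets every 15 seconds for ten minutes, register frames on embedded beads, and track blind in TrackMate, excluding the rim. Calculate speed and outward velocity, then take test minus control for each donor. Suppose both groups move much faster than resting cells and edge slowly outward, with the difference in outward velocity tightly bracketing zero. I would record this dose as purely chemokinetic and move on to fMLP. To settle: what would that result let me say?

Subtracting the control isolates steering only if test cells experience a gradient and control cells do not. Bead registration handles gel drift, excluding the rim reduces boundary effects, and 15-second frames suit cells moving roughly 10 to 20 µm per minute. The harder question is where the IL-8 is during those ten minutes.

A 2 µl droplet has a radius of about 1 mm. With a diffusion coefficient of roughly 100 to 200 µm² per second, filling takes on the order of ten minutes, and less if the droplet is flat. The imposed gradient is therefore fading during the movie, and may be largely gone if setup is slow. Fast movement in test droplets suggests that plenty of IL-8 has already reached the tracked cells.

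The control need not stay uniform either. At 1 nM, the droplet holds about a billion IL-8 molecules. You have not given a density, but 5,000 neutrophils with roughly 50,000 receptors each would provide 250 million binding sites. These receptors internalize ligand and recycle over minutes to tens of minutes, so cells could consume a substantial share while the collagen sets and imaging proceeds. The surrounding medium then replenishes the edge first, creating an outward gradient in the control as well. Both groups could thus settle into similar gradients, and subtraction would cancel real chemotaxis. Their shared outward movement fits this possibility, although random spreading or collagen alignment could also contribute. A tight interval around zero cannot distinguish these explanations.

I am fairly confident that recording pure chemokinesis would risk a false negative. You could say that 1 nM IL-8 increases speed and that its initial placement made no detectable difference to outward velocity, leaving steering unresolved. Before moving to fMLP, I would make one change: repeat the comparison with sparsely seeded cells in a chamber that maintains a gradient around 1 nM between large reservoirs, against uniform IL-8. Equal drift there would be much better evidence against steering.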